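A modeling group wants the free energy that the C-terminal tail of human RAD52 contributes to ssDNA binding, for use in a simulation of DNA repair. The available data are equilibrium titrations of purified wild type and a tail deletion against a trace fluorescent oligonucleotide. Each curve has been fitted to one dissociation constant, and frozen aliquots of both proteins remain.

The usual calculation, ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], assumes that both samples contain the same assembly. Yet RAD52 can form open and closed rings, indistinguishable by SDS-PAGE, intact mass or CD, and tail deletions can favor the closed form, which RPA does not stimulate.

Let P be ring concentration and f the open fraction. With independent forms and trace DNA, their contributions add:

bound/free DNA ≈ fP/Kd(open) + (1−f)P/Kd(closed).

Equating this with P/Kd(apparent) gives

1/Kd(apparent) ≈ f/Kd(open) + (1−f)/Kd(closed).

If closed rings bind roughly tenfold more weakly, Kd(apparent) ≈ Kd(open)/(0.1 + 0.9f). Lowering f therefore weakens binding severalfold without removing any contact.

To eliminate f, isolate open rings from both proteins on Resource S (25 mM HEPES pH 7.0, reductant, 0.2–0.6 M NaCl), where they elute first. Verify them by electron microscopy, repeat the titrations counting ten subunits per ring, and calculate ΔΔG from those constants.

The affinity gap is approximate and experience differs across labs, so check these aliquots. If only closed rings appear, compare those and label the energy accordingly.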